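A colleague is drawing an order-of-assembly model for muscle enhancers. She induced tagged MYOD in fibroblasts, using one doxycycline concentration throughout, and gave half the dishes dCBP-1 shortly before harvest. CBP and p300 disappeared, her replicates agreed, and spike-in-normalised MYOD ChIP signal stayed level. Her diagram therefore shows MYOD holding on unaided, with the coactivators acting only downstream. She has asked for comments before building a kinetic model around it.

The diagram depends on a missing measurement, namely how much MYOD each set of nuclei contained. Removing CBP/p300 can quickly increase production from a doxycycline-driven construct. Half again as much MYOD, binding two-thirds as well, would give about the same signal below saturation, and would pass every control she ran, including the spike-in. Such masking is inferred from limited evidence, but it is easy to check for the extra protein.

She should reproduce her schedule and quantify nuclear tagged MYOD by immunoblot. Equal levels would leave her comparison standing. If they differ, she should titrate doxycycline under dCBP-1 to reach the vehicle level and redo the ChIP, checking abundance and depletion in the same cells. Dividing the old tracks by protein level is unsafe, as binding need not be linear.

She should then examine previously p300-rich and p300-poor sites separately and corroborate with an inhibitor, also at matched expression. Persistent occupancy would justify modelling MYOD retention as largely independent during the treatment window. It would not establish how MYOD first arrives.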